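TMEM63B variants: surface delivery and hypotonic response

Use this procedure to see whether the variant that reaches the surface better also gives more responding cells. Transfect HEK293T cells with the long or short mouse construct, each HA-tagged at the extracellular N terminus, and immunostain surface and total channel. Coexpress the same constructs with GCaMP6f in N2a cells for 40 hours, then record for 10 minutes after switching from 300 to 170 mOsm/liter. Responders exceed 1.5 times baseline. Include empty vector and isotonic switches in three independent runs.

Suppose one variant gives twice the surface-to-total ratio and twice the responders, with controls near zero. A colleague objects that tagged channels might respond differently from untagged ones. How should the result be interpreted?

Let's follow the channel from synthesis to signal. Some stays inside the cell and counts only toward total staining, while some reaches the surface and exposes HA. Swelling opens surface channels, calcium enters, and whatever escapes buffering and pumping lights up GCaMP6f. Our near-zero controls tie that response to both the construct and the osmotic switch.

Could the tag distort this? It could affect trafficking or gating, but both variants carry the same small tag in the same place, and we use those constructs in both assays. They evidently still reach the surface and respond. To create the twofold difference, the tag would have to affect one variant much more than the other, and nothing here suggests that.

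We also lose information at the last step. Cells below 1.5 times baseline drop out, and each responder reflects channel number, gating and calcium permeability together. The matching twofold values therefore don't establish equal activity per channel, especially across two cell lines.

We can conclude that the variant with better surface delivery in HEK293T cells also gives more hypotonic responders in N2a cells. Better delivery is a plausible explanation, though not necessarily the only one. The tag objection doesn't overturn this comparison, and untagged constructs would simply extend it to the native proteins.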